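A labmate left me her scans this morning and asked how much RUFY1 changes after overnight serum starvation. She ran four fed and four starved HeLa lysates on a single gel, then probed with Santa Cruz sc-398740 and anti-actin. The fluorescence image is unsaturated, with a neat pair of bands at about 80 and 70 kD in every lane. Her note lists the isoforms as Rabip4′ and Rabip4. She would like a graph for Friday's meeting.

The natural first move would be to draw one rectangle around the pair and call it total RUFY1. Both sizes fit, after all. But size is my only reason for trusting the lower band, and with sc-398740 in HeLa that band stays put when RUFY1 is knocked down. I have to treat it as non-specific and work from the 80 kD band.

Would it change her answer much? If a constant band supplies a fraction f of the fed sum, I would observe (1 − f) × true fold change + f. Supposing f were one half, a fall to 0.4 would read as 0.7. That could decide whether she follows this up. I also don't know whether starvation affects the other protein, so I won't try to correct a sum afterward.

I want to confirm the assignment with our vial, because it rests on little evidence. I'll ask for a blot of control lysate beside lysate from cells given an siRNA against all RUFY1 isoforms. Until that is done, I'll mark the graph as provisional.

Meanwhile, I'll fit a box around each upper band and take background from clear membrane just above it, so neither box catches the lower band. If the pair runs together anywhere, we need a longer gel run. The bands are bright on dark, so each signal is area × (band mean − background mean). I'll divide by actin in the same lane, then divide all eight ratios by the mean of the four fed ratios.

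When the knockdown blot arrives, I'll use matching boxes and expect a steep drop. Otherwise I need to look for weak depletion or stray signal in my box.

Her graph will say “long-isoform RUFY1 (Rabip4′), relative to fed cells.” Some real Rabip4 might sit under the lower band, so if she needs a total, we need an antibody validated for both isoforms.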